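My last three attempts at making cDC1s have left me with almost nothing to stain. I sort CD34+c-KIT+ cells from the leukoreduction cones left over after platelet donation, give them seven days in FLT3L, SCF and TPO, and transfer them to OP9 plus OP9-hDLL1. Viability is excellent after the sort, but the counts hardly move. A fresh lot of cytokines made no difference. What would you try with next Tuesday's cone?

Flat counts like these can arise when steady-state adult progenitors receive conditions devised for cord or mobilized cells. They often need better stromal support from the outset. On Monday, plate 2,250 human marrow mesenchymal stromal cells (16 Gy) with 750 OP9-hDLL1 (30 Gy) per round-bottom well. On Tuesday, add 1,000 progenitors immediately after sorting, with FLT3L, SCF, TPO, GM-CSF, IL-7 and M-CSF. By days 14–21, you may get tenfold more live cells than OP9 feeders give, with proportionally more cDC1-like cells. Not every lab finds this, so split the cone and compare.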